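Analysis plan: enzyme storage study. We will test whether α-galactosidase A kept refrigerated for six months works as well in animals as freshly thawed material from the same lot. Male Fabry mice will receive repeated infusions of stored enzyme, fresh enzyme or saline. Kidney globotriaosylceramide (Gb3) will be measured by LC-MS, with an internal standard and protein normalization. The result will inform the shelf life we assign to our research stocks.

We will quantify Gb3 carrying zero, one and two extra ceramide hydroxyls and sum each class per mouse. The primary endpoint is the stored-to-fresh ratio of geometric means for non-hydroxylated Gb3, with its confidence interval. Both hydroxylated classes will be reported separately as percentages of saline.

In mouse kidney, infused enzyme barely lowers the hydroxylated species. They put a floor under total Gb3, so weakened enzyme could appear nearly equivalent to fresh. Because this endpoint is unproven for stability testing, we will verify that those classes stay near saline levels.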